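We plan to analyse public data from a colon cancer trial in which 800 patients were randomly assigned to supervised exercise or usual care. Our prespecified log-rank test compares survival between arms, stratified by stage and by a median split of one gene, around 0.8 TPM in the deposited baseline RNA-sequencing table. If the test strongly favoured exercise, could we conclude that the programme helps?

You have a classification drawn from a weak signal by one method, and such labels often look more secure than they are because the method is never varied. Another pipeline might well move a third of your patients across that median. If you were estimating the gene's own association with survival, this could change your conclusion.

Your comparison, though, is between randomised arms. The tissue predates the intervention, so assignment is independent of the gene's measured value under any pipeline. Even badly sorted strata contain a fair comparison of exercise with usual care. Poor sorting may cost some power, but it cannot bias the test towards a benefit that isn't there.

So yes, that result would be sound evidence that the programme improves survival. Use the deposited table and run the test you specified.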